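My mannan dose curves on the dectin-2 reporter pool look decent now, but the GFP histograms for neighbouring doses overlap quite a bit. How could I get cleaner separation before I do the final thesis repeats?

Some overlap is normal, because even genetically identical dectin-2 cells vary widely in their response to the same dose. If replicate wells agree, your curves are already good enough for a thesis. For cleaner separation, start by reducing variation in dectin-2 expression across the pool, though the gain may be modest.

I'd work in this order:

1. Check whether receptor level explains the spread. Stain for dectin-2 or its tag in unstimulated cells and at a middle dose, bearing in mind that ligand can reduce surface staining. If expression is broad or there is a negative fraction, sort a narrow, moderately high band of GFP-negative cells from an unstimulated culture. Allow about two weeks to expand, retest and freeze them.

2. Tighten the acquisition. Gate on live singlets with consistent scatter, collect at least 10,000 cells and keep detector settings fixed. Extra events improve precision but won't narrow the peaks.

3. Run one timing pilot. Compare roughly 8, 16 and 24 hours with zero, middle and top doses, and choose the best window over background. Use log-phase cells at a fixed density.

4. Make stimulation consistent. Use one aliquoted mannan lot. If you coat plates, keep volume and time constant and spin the cells down briefly so they meet the ligand together. If you use soluble mannan, coating is worth a trial because it clusters the receptor better.

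5. Space the doses sensibly. Eight to ten threefold steps usually cover the curve. For the figure, show offset histograms of untreated, low, middle and saturating doses.

Single-cell clones are the fallback if sorting doesn't help, but they take four to six weeks, may still give broad peaks, and you'd need to check two or three.

I wouldn't add extra FcRγ to boost the signal. Cells can become brighter and more sensitive yet separate doses less well, because noise and baseline rise, probably from dectin-2 recognising the culture's own glycans. If your pool already has extra FcRγ and a high baseline, culture it for 48 hours in 25 mM mannose versus galactose, then read after a 16-hour mock stimulation. A drop only with mannose supports self-recognition.

For the final repeats, fix the protocol and run at least three independent experiments. Report percentage positive, gated at about 1% in untreated cells, alongside whole-population geometric mean GFP, which can keep rising after the percentage plateaus.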